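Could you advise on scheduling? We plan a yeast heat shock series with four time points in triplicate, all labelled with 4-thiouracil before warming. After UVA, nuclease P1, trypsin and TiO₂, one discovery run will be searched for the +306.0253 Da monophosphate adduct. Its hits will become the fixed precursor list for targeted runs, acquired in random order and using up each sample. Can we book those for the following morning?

Most people would ask about instrument drift, but your random order keeps it from tracking the time course.

I would look instead at letting one expected form define everything that gets measured. A selective test says nothing about variants that lack its cue, and that silence is easily taken for absence. Worm cultures can harbour mycoplasma that endotoxin tests never register, because these bacteria don't make the lipopolysaccharide being tested for.

Your cue is a single mass shift. Peptides seen only with another adduct won't reach the target list, so you would follow too few contacts. Worse, their fragment spectra would never be acquired in the series, and no sample would remain.

Nuclease P1 does leave 5′-monophosphates, yet the most frequent adduct after TiO₂ can be a mononucleotide with two phosphates, possibly from the breakdown of dinucleotides. This rests on one laboratory's yeast work, so allow time to see your own distribution. Search the discovery data with +385.9916 Da as well as +306.0253 Da, treating both as cleavable. Also run an aliquot treated with lambda phosphatase. Ordinary phosphopeptides, searched separately, should fall sharply, while diphosphate matches should persist if the extra phosphate is on the nucleotide. Book the targeted runs once the list includes both forms.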